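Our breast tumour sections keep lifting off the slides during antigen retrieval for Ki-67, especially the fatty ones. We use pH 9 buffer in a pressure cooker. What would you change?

I'd start with adhesion and drying. Cut at 3 to 4 microns onto fresh positively charged slides, using a water bath without additives. Drain them upright, dry overnight at 37°C, then bake for an hour at 60°C, since trapped water makes sections lift.

If they still come off, swap the pressure cooker for a water bath at 95 to 97°C for 20 to 30 minutes, cool for 20 minutes in the buffer, and rinse gently. Citrate at pH 6 is gentler still, but can weaken staining, so check any retrieval change against tonsil and a previously scored tumour.

Blocks that feel soft or greasy are probably underprocessed and may need reprocessing. For future cases, fix 3 mm slices for 24 to 48 hours and use a longer processing schedule.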